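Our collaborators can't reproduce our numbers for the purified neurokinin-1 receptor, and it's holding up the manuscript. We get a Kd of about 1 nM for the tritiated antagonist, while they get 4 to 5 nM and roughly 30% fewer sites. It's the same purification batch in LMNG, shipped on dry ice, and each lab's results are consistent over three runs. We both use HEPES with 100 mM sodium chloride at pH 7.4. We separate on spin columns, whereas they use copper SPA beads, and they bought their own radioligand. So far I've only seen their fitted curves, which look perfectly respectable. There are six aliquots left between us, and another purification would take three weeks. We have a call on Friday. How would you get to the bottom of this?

I'd suspect the assay format first and the radioligand second, with shipping damage third. Before anyone thaws another aliquot, exchange raw total and nonspecific counts, counts added, receptor and bead amounts, incubation times, full buffer recipes and calculation sheets. Fit both datasets the same way, because a respectable curve can hide a wrong concentration axis.

Look first for ligand depletion, which is common in small SPA volumes and inflates Kd. If more than about 10% is bound, including to the beads themselves, they need less receptor or more volume. Compare LMNG, CHS and BSA too, since micelles and plastic both take up hydrophobic antagonists. The missing sites could simply reflect incomplete His-tag capture or SPA counting efficiency, so ask how they convert counts to moles and whether imidazole, EDTA or reducing agent is present. Check both ligand certificates for specific activity, age and purity. A specific activity error alone would scale Kd and Bmax together, so it can't explain everything.

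On Friday, propose a crossover using one aliquot per lab. Swap radioligands, send them columns and your buffer, and have them run both ligands by both methods from a single thaw while you test both ligands on columns. If the difference follows the ligand, replace the bad lot. If it follows the method, titrate beads at fixed receptor and reread the plate over several hours to check equilibrium. Assaying the bead supernatant on columns will reveal uncaptured receptor. If their aliquot is poor under every condition, suspect shipping or thawing, and have one returned to test beside yours. Carbon dioxide from dry ice can acidify samples, so seal the tubes in a gas-tight bag.

That leaves at least three aliquots, though I'd start growing cells now as insurance. If a method difference survives these checks, report both values with their methods, ideally showing that an unlabeled antagonist gives a similar Ki in each.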